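The CD69 assay is meant to rank T cell receptors by how strongly they switch on an activation marker. After an overnight incubation, however, weak and strong receptors can both reach the maximum, concealing a gap that was plain at four hours. Groups heading for the same final state must be compared on the way.

Exercise.

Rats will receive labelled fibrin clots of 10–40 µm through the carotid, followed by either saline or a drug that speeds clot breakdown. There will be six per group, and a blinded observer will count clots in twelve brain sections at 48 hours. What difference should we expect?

Solution. A difference in speed is being judged from one distant endpoint, which lets the slower group finish too. The saline rats correspond to the weak receptor, with an empty brain as the shared limit. Expect about zero in both groups, making an effective drug look useless.

The size of the window is a fact about this system. Unlike those in mice, small clots in untreated rats can be undetectable by 24 hours, although few animals have been examined. Pilot immediately after injection and at 1, 3, 6 and 24 hours, and test the drug while controls still hold plenty. Since zero could also mean failed delivery, co-inject a low, known dose of contrasting polystyrene beads, exclude animals with few or none, and compare clots per bead.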